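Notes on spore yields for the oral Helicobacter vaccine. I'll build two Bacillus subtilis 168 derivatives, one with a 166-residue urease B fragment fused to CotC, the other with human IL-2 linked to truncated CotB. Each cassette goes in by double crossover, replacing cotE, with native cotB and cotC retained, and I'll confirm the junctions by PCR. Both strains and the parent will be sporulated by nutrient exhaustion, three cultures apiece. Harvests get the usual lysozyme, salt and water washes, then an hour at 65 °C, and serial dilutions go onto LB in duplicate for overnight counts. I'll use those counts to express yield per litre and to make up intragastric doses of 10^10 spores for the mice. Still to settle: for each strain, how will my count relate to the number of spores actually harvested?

Plate counts measure only spores that survive purification and form colonies. Lysozyme washing works because an intact coat shields the cortex, and CotE is required to assemble the outer coat. Replacing cotE therefore makes both recombinants lysozyme-sensitive.

The parent's count should approximate its harvest, but both recombinant counts will probably fall well short, understating yield. Doses based on them could contain far more than 10^10 particles, many dead. Omitting lysozyme would improve recovery, but CotB and CotC also need CotE for assembly, so display would still be poor.

I'll instead integrate the cassettes at amyE, leaving cotE intact, and compare phase-contrast chamber counts with colony counts before dosing.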